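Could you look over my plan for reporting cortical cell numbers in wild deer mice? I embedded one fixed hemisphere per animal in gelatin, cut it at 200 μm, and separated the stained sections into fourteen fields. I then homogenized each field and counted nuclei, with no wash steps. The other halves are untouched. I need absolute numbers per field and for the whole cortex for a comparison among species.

Most people would add up the fields, but sectioning and microdissection can leave that sum about 25-30% low, even without washes or visible loss. Count each untouched cortex whole, matching boundaries and white matter. Calculate F = intact count / summed field counts, and multiply that animal's fields by F before averaging. This assumes symmetric sides and evenly shared loss. Without an intact side, a workflow like yours can borrow about 1.4, allowing at least 1.25-1.6. Support for that value is slim, so label such results as estimates and prefer your own pairs.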